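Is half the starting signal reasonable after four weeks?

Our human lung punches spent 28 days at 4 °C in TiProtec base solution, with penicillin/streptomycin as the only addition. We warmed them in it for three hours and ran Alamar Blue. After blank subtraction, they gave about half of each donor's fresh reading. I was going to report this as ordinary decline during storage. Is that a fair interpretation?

Yes, that is about what you should expect. I would suspect the formulation if you had added deferoxamine and LK 614, because over three to four weeks those iron chelators can cause a further large metabolic loss that live/dead imaging overlooks. Your base solution received only antibiotics, so that cause is absent.

Go ahead and report each donor's blank-corrected signal as a percentage of their blank-corrected baseline, stating the solution, duration and warming conditions. Describe the drop as storage-related loss. If later experiments need more activity, aim to use the tissue sooner.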